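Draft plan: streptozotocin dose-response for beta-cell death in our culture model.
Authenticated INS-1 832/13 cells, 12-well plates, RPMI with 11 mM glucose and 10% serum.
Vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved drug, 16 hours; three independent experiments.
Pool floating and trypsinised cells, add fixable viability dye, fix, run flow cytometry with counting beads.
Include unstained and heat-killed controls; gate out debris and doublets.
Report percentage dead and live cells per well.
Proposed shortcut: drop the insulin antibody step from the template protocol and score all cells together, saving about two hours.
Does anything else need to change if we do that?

An insulin antibody earns its place in islet preparations, where beta cells must be distinguished from alpha, delta and other cells. INS-1 832/13 is a clonal beta-cell line, and this stock is authenticated, so there is no second population to exclude. Insulin content may vary between cells, but the stated outcome is death across the culture.

Was the stain doing anything else useful? It might have helped separate cells from fragments, although the debris gate already serves that purpose. It could also have introduced bias, because streptozotocin can lower insulin content and dying cells can lose it. An insulin-positive gate might then discard the very cells being counted as casualties.

Dropping the step also removes permeabilisation and several washes. Does the viability dye depend on either? It binds amines covalently before fixation, according to whether the membrane is intact, so the live and dead distinction is already set. Fewer spins should mean less cell loss. Scatter may look somewhat different from the template, but the unstained and heat-killed controls will go through the same shortened procedure and provide the gates.

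Trypsin can injure membranes as well as detach cells, yet vehicle wells receive the same handling and show that background. Removing medium would discard detached dead cells, but the floating fraction is pooled. Serum protein can consume an amine-reactive dye, which the usual wash before staining deals with, and poor labelling would be evident in the heat-killed sample. None of these steps relies on the antibody.

What about the drug itself? Streptozotocin decays quickly in medium, so fresh dissolution matters and is specified. Glucose can influence susceptibility, but it is the same in every well. The drug may also arrest division or reduce some cells to debris, either of which percentage dead would miss. Bead-based live counts capture that overall shortfall, so the two planned readouts complement each other.

Drop the insulin step, along with any permeabilisation used solely for it, and score all cells together. The rest of the plan stands, and you can take the two hours.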